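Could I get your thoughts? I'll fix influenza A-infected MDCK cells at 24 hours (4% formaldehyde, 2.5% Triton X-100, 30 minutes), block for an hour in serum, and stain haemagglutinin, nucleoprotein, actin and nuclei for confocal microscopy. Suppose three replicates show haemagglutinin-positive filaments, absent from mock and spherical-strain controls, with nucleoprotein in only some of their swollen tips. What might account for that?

That's a lot of Triton, so could it be drawing membranes into strands and blebs during fixation? If so, your spherical-strain cells, with equally treated haemagglutinin-rich membranes, should show them too, and they don't. Detergent also tends to strip membranes, making lost filaments likelier than invented ones. Poor antibody access seems unlikely after such thorough permeabilisation. Meanwhile, budding doesn't require a genome, and filamentous strains can form swollen ends, called Archetti bodies, which needn't contain ribonucleoproteins. So you're most likely seeing real viral filaments with variable genome packaging: some tips contain ribonucleoprotein, while others have none or too little to detect.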